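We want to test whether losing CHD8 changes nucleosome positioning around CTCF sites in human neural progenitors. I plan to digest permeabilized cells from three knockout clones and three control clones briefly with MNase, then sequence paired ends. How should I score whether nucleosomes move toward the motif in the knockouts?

First plot fragment length against motif distance for each genotype. Central fragments can enter the standard 130–200 bp window, so a change in them could resemble nucleosome movement. They run about 122–137 bp in averaged profiles of one iPSC line and its neural progenitors, but yours may differ. If they intrude, score flanking shifts using roughly 162–188 bp, and follow the center separately because this cutoff may conceal fragile nucleosomes.

Evidence for factor versus nucleosome at the center differs among labs. Report flanking shifts now, and interpret central changes only after H3 and CTCF ChIP in both genotypes.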